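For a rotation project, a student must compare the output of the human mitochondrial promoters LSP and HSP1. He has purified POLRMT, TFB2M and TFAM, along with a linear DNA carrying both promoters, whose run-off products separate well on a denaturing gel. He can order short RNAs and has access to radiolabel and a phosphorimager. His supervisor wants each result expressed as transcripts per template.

Begin by choosing the 5′-phosphate-labeled RNA trinucleotide matching +1 to +3 as the primer. It serves both promoters.

**1. LSP starts with three identical bases. Why not use a shorter primer, or one ending on the first different base?**

Base pairing is a poor guide here. The dinucleotide slips and can take up the +4 nucleotide too soon, creating a dead end. That product, the +2 to +4 trimer, also primes badly when supplied directly. The homopolymer trimer extends efficiently and specifically.

**2. How can he verify the choice?**

The primer ranking is qualitative and rests on LSP, so he should check it. The repeated nucleotide alone should produce no ladder, and the +4 nucleotide alone should add one base. All four NTPs must give both run-offs, since a single addition could be a dead end.

**3. How does he obtain comparable numbers?**

He retains about 115 bp upstream and at least 95 bp downstream of HSP1, titrates TFAM for each promoter, and samples the linear phase with excess primer. Each result is total primer concentration × run-off counts ÷ whole-lane counts, including free primer, divided by template concentration.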